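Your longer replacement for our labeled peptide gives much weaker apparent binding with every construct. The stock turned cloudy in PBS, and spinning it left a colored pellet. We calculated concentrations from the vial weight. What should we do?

The longer peptide I suggested has come out of solution, so set those affinities aside. The colored pellet is labeled peptide, which means the dissolved concentration is below what you calculated, and what remains may be partly aggregated. Vial weight adds further error because it includes water and counterions. A lower concentration directly weakens apparent binding if peptide is the titrant. If it's a trace probe, aggregation or poor signal is the likelier explanation.

Start again from dry material, testing a small portion first. Dissolve it in anhydrous DMSO at about 1 mM, or DMF if it contains cysteine or methionine. For a strongly charged peptide, try water instead, with a little dilute ammonium bicarbonate if it's acidic or acetic acid if it's basic. Avoid making the stock in PBS. If no powder remains, rinse the pellet briefly with water and try recovering it in solvent.

Spin the stock for ten minutes at about 16,000 g and measure the supernatant by dye absorbance, using the supplier's extinction coefficient. For fluorescein, read a dilution at pH 8 to 9. Add stock to buffer with rapid mixing, including 0.01% Tween 20 and using low-binding tubes. For polarization, aim for 10 to 20 nM, with solvent matched across wells and below 1%.

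Before repeating the panel, compare the working solution's fluorescence before and after spinning, both fresh and after an assay's duration. It should lose almost nothing, and the free peptide's polarization should stay constant on dilution. Then titrate one wild-type construct against the old and new peptides side by side.

If affinity recovers, carry on. If the peptide is soluble but still binds weakly, check its mass and compare unlabeled versions by competition to distinguish a dye effect from a real effect of the extension. If it keeps precipitating, trim the hydrophobic end or use a more soluble dye, and work with the original peptide meanwhile.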